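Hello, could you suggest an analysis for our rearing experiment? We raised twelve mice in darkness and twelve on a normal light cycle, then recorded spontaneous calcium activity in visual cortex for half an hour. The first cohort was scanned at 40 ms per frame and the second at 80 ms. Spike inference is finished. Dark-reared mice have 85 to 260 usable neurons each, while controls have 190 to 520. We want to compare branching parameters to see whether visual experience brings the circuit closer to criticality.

The decision that matters most is how many neurons enter each estimate. Using them all could produce a false deprivation effect. Sampling fixed cells while pooling spikes into frames defeats multistep regression's usual tolerance of subsampling, and m reads too low, especially under about 100 neurons. Your dark-reared group is more exposed to this.

**Set up the fit.** Let A(t) be the total spikes per frame. Obtain the slope r_k of A(t+k) against A(t) at each lag, then fit r_k = b·m^k. Keep one lag window, several times τ = −Δt/ln(m), with Δt the frame duration.

**Check stability.** Try an offset exponential and a straight line as well. A recording fails if adding the offset removes over half the squared residual, if the gap between the two τ estimates exceeds twice the smaller, or if the line outperforms the simple exponential. Keep clearly decaying curves whose only fault is a nonsignificant mean slope.

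**Measure the dependence on count.** In each mouse, repeatedly sample 25, 50, 100, 150 and 200 neurons, and more where available. Plot the refitted m against number. Completely flat curves would make matching unnecessary.

**Fix one count.** Have someone unaware of rearing condition identify the plateau. Expect to need 125 or more, although this guide comes from a single model. Set aside mice below that count and tabulate them by group. Do not simply drop everyone to 85, because the remaining bias depends on true m and need not cancel.

**Compare animals.** Give each mouse its mean m over many draws, treating this as a likely underestimate, especially if its curve keeps rising. Align cohorts with m_ref = m^(Δt_ref/Δt), so that 0.90 per 40 ms becomes 0.81 per 80 ms.

**Challenge the result.** Equalising counts is a reasoned but untested precaution. See whether the difference holds at other counts, including 85 with the small recordings restored, and confirm that time-shuffled activity gives slopes near zero.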